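An uncoated control is meant to show how many bacteria a light-activated disinfecting surface would remove without its coating. However, bare roughened plastic can take many cells out of suspension, probably by adhesion, whereas coated plastic takes few in darkness. Subtracting the bare loss undervalues the coating.

Likewise, mice lacking a light-sensitive protein are meant to show normal memory during optogenetic experiments. Light during the delay and test can erase their preference for an unfamiliar maze arm, possibly by distracting them. Both controls conceal an effect by producing something like it themselves.

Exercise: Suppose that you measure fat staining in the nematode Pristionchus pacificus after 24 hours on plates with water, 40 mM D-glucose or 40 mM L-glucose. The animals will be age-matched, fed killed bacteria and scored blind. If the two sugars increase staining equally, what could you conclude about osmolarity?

Solution: The cause would be unresolved. L-glucose corresponds to the bare plastic and the lit mice, and subtracting it removes everything it does. It escapes metabolism but retains glucose's reactivity, and in C. elegans it lowers an insulin reporter that sorbitol spares. Similar activity here is only a suspicion, but would make a sugar effect appear osmotic.

Unlike stray light, this activity can't be shielded, so another comparator is needed. Retain L-glucose as the metabolism test, and run 40 mM sorbitol alongside as the osmotic test. Contrast each glucose with sorbitol, using confidence intervals. If osmolarity is responsible, all three should agree. If glucose acts without being metabolized, both forms should exceed sorbitol.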